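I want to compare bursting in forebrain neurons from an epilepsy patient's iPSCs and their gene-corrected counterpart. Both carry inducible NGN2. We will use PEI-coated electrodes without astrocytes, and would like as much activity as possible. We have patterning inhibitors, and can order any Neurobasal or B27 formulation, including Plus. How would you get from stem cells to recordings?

Most people would ask about genetic background, which your corrected control already covers. What concerns me is choosing conditions by performance when you also need a particular cell type. Immature cells can take their identity from their surroundings, and a function shared by many types won't tell you which you have made.

Firing is such a function. Young NGN2 neurons placed directly in Neurobasal Plus/B27 Plus remain active but become more posterior, perhaps because of retinoids. You could then miss a forebrain-specific defect and call the variant harmless.

Establish the region first, and bring in Plus late. Give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, wash, and induce with 2 µg/mL doxycycline for two days. Even patterned cells remain vulnerable, so replate into standard Neurobasal with vitamin A-free B27, and wait seven days before switching to Plus. At two weeks, check both genotypes for roughly 80% FOXG1 and TBR1 staining, with low HOXA1.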